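Large T protein is put into mouse fibroblasts to keep them dividing, partly by inhibiting the damage regulator p53. People then call the cells p53-dead. Yet heavy, lasting DNA damage still induces p53's targets, probably by rousing enough of the restrained protein. What is off under one test can be on under a harsher one.

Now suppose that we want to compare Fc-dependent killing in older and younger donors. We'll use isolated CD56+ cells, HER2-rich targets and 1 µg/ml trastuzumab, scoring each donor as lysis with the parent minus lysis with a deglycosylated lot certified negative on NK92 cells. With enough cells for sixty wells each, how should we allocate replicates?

Look at what we're subtracting. That Fc, like p53, is hobbled but present, and it's about to face a harsher test, since primary cells respond to far less antibody than NK92. Our scores will run low, perhaps unequally between groups, and replication won't repair that.

With primary cells, deglycosylated trastuzumab is a weakened antibody, displaced about 200-fold and delivering roughly 40% of the parent's lysis at our dose. So spend forty-eight wells on both antibodies in triplicate, at eight tenfold steps from 0.0001 to 1,000 ng/ml. Use six for spontaneous and maximum release. Give the last six to effectors and targets without antibody, and subtract that value from both of the donor's curves.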